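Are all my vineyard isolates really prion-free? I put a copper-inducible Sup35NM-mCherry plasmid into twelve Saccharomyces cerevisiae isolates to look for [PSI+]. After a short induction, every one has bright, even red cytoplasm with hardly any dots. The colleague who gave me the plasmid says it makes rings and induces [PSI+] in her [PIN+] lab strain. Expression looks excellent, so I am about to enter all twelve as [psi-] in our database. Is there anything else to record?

The mCherry tag is what catches my eye. Known [PSI+] strains usually look just like yours with that fusion, probably because it is clipped into fluorescent pieces that stay soluble. Neither brightness nor your colleague's rings and prion induction show that it detects existing aggregates.

Enter all twelve as undetermined, then repeat with Sup35NM-GFP or, for red, Sup35NM-TagRFP-T. Give known [PSI+] and [psi-][pin-] strains the same plasmid and induction. Call an isolate [psi-] only if it matches the negative while the positive shows clear foci, and confirm by semi-denaturing agarose electrophoresis.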